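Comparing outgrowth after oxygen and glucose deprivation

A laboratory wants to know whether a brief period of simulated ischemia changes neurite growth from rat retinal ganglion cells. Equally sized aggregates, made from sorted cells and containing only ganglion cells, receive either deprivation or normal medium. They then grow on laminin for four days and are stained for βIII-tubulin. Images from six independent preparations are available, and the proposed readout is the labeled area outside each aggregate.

Labeled area is a suitable readout for this experiment. Its meaning depends on which cells can contribute to the signal, so begin by considering what was plated.

Area becomes misleading when pieces of whole retina are cultured after ischemia. More Müller cells and astrocytes migrate from the injured tissue, and some express βIII-tubulin, so area can increase while axon growth stays the same. Such cultures need a co-stain for the glial marker GFAP and a count of GFAP-negative axons at a fixed distance. These aggregates, however, contain only ganglion cells. There are no glia to migrate, and the labeled processes can be read as neurites.

Proceed with the ordinary measurement. Image the full circumference of each aggregate with identical settings and conceal the treatment labels. Subtract background, apply one threshold to all images, mask the aggregate body, and record the remaining positive area. Average the aggregates for each condition within a preparation, then compare the six pairs of means. A consistent difference can be reported as a change in neurite outgrowth in culture.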